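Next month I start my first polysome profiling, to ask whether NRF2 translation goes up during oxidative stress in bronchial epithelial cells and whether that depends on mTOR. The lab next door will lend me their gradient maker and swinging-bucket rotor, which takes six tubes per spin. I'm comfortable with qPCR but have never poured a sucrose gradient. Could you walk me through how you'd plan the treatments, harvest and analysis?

I'd fill each spin with one complete replicate: vehicle, stress, Torin 1, stress plus Torin 1, a second stress timepoint and an EDTA control to disassemble polysomes. Run three independent replicates, after practising on untreated cells.

1. Pilot the stress by NRF2 blot, trying 100 to 300 µM peroxide for 30 to 120 minutes. Choose a mild dose, since strong stress collapses polysomes.
2. Grow one or two 15 cm dishes per condition to 70% to 80% confluence. Add 250 nM Torin 1 an hour before stress.
3. Pour RNase-free 10% to 50% sucrose gradients in 20 mM Tris pH 7.5, 100 mM KCl and 5 mM magnesium chloride. Layered steps diffused overnight at 4°C also work.
4. Add 100 µg/mL cycloheximide for five minutes and keep it in all buffers. Scrape on ice into gradient buffer without sucrose, adding 1% Triton, DTT and RNase inhibitor. Clear, and save 10% as input.
5. Load equal A260 units, balance carefully and spin for two hours at 36,000 rpm and 4°C in an SW41 or equivalent.
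6. Collect about twelve fractions, tracing at 254 nm, or read them individually if there's no detector. Spike each with luciferase RNA before extraction.
7. Plot each fraction's percentage of spike-normalised NRF2 mRNA, alongside ACTB and the mTOR-sensitive RPS6.

A shift towards heavy polysomes that Torin prevents supports your hypothesis, provided you allow for Torin's effect alone. Confirm it with a chemically distinct inhibitor such as AZD8055. Avoid relying on PP242, which can block drug-induced NRF2 accumulation in HEK293T when Torin doesn't, probably off-target. Evidence is mixed and your cells may differ, so if you use it, compare both in your pilot blot.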